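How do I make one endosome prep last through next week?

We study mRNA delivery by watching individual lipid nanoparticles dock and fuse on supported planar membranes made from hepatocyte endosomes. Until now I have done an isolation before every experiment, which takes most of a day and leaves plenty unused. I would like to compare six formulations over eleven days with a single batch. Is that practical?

People usually bank membrane preparations at −80 °C, but thawed endosomes can make faulty bilayers that still capture particles while no longer letting them fuse. All six formulations could look useless.

Leave your batch in the fridge at 4 °C and spread membranes as you go. Plan on two weeks at most, with fusion down by about a quarter. Those expectations apply to Lassa pseudovirions and are unconfirmed for nanoparticles, so check membrane smoothness and fused/docked for one reference formulation on the first day and alongside every comparison.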